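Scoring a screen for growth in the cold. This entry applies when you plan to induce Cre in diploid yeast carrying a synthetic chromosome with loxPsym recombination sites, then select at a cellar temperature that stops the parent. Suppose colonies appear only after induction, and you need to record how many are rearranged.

Genotype before scoring. Haploid synthetic XII yeast gives many apparently unrearranged survivors on 8% ethanol after daughter-specific Cre induction, despite blank controls. Whether chilled diploids behave likewise is unsettled, but if so, counting colonies exaggerates your yield.

Compare about 20 random survivors with the parent for cold growth and by PCR across loxPsym sites. Tighten selection if tolerance fades, and continue if nearly all are changed and tolerant. Otherwise, sequence several PCR negatives. If these are clean, try selecting simultaneously for a heritable Cre activity reporter. Record only confirmed clones as rearranged.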